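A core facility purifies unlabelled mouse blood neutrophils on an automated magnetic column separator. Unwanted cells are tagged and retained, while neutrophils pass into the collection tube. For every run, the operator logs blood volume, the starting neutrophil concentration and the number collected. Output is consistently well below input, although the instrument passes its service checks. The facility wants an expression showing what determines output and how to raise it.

Blood of volume V and neutrophil concentration C contains VC neutrophils. In mice, a fraction f carries bound platelets. Let free neutrophils be collected with probability r, and platelet-bearing ones with a lower probability s, probably because aggregates stay with the tagged cells. The number collected is then

N = VC[(1 − f)r + fs].

Slow spins remove free platelets and leave f unchanged. Mobilizing drugs raise C, but alter the population without addressing the loss. Removing platelets before bleeding pushes f toward zero, so N approaches VCr. If s is negligible, the gain is 1/(1 − f), which is a doubling when half the cells carry platelets.

Therefore, with ethics approval, give donors about 2 µg/g of anti-GPIbα intravenously, several hours to a day beforehand. Confirm with CD41 that platelets have dropped by over 90%. Compare both yield, N/V, and recovery, N/(VC), with isotype controls, since treatment could also change C.

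A two- to threefold gain is plausible but weakly established. Keep the treatment if recovery rises on your separator while CD62L, CD11b and assay performance hold steady.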